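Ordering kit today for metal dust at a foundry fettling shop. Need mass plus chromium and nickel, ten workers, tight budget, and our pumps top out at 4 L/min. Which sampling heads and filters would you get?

I'd get IOM inhalable heads with plastic cassettes and 25 mm, 5 µm PVC filters, run at 2 L/min. One sample then gives mass followed by chromium and nickel by ICP. Five heads will cover ten workers over two days. Order about 15 cassettes with transport clips, allowing for three blanks and spares, plus a calibration adaptor.

Weigh each cassette and filter together, conditioning them alongside the blanks because the plastic absorbs moisture. Stainless cassettes are steadier for low masses but cost more and can contribute chromium and nickel.

Before ordering, confirm that your lab digests PVC and recovers the cassette wall deposits. MCE filters digest more easily but weigh less reliably. If stainless castings are also welded or arc gouged, take separate PVC samples for hexavalent chromium.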